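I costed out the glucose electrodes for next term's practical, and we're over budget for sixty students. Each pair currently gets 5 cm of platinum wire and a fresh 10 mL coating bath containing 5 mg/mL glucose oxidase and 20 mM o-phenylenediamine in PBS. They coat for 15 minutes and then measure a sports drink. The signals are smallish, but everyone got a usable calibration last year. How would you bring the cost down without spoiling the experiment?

I'd shrink the coating bath first. Thirty pairs at 10 mL use 1.5 g of enzyme, almost all of which is thrown away. Giving each pair 1 mL in a microcentrifuge tube cuts that to 150 mg. Keep the 15 minutes unchanged.

Hold the wires apart with a drilled cap, and keep the same length of platinum immersed. If your reference won't fit, use a miniature one or a salt bridge, as bare silver can release ions that inhibit the enzyme. Prepare the bath just before class and keep it dark, because the monomer oxidizes in air.

Next, cut the platinum to about 2 cm, provided that covers your present working length, and join it to a copper lead. Seal the joint with epoxy and keep it out of solution. Collect the wires afterwards, since polishing or flaming the bare platinum removes the film. If you still have last year's, you may not need to buy any.

Also try 1 mg/mL enzyme with 300 mM monomer, which needs only 30 mg of enzyme for the class. Concentrated monomer can give a film with more active enzyme, so your signals may even grow. This doesn't hold in every setup, so test it first. The monomer is toxic, so dissolve it yourself in a hood.

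If small cells are awkward, let three or four pairs coat in succession in one 3 mL bath, replacing it when it browns. Sharing saves nearly as much but creates a queue.

Before ordering, try three electrodes of each recipe against the old method, including the diluted sports drink. Make the glucose standards a day ahead so that the anomers equilibrate.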